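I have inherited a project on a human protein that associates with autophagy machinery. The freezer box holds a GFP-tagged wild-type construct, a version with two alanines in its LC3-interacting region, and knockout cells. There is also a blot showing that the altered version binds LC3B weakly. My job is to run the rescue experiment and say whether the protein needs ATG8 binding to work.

What would I conclude if this mutant rescued? Very little, because it might still bind most of LC3B's relatives, and they could do the job. I need to know what it has actually lost.

I'll make a second mutant now, removing the core and the stretch just after it, roughly −1 to +8 counting from the aromatic residue. That flank may help hold other paralogs. Support for this cut comes from a single protein, so I'll check conservation and a bound-peptide model. If the motif is in a folded domain, I'll perturb the ATG8s instead.

My GFP tag has to become FLAG, since the baits carry GFP. Then I can run wild type and both mutants against GFP alone, LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. For each bait, I'll divide eluted FLAG by input FLAG and eluted GFP, setting wild type to one.

I won't write "binding-deficient" on a tube until every wild-type interaction is repeatedly much weaker, with normal levels, location and turnover. Both mutants then go into the rescue. If the alanines pass everywhere, I'll favor them as the gentler change.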